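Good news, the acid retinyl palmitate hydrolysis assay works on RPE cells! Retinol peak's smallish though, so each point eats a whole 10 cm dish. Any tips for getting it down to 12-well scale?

A 12-well well gives you about a fifteenth of the cells, and I'd make that up with fluorescence detection, a smaller reaction and injecting more of the extract. If you're using UV, switch to excitation at 325 nm and emission around 470 nm, which usually gives better sensitivity and a cleaner baseline.

Lyse each well directly in 50 to 60 µL of cold assay-compatible buffer by scraping and freeze-thawing, and save 5 µL for protein. Run a 100 µL reaction with your current substrate concentration, pH and detergent levels. Stop with 200 µL of ethanol containing BHT and retinyl acetate as internal standard, then extract twice with 500 µL of hexane. Evaporate under nitrogen just to dryness, redissolve in 30 to 40 µL of methanol, and inject 20 to 25 µL from a tapered insert, assuming a standard reversed-phase column. Work under dim or yellow light.

You can probably incubate longer too. Try 1, 2 and 4 hours and use the longest time that remains linear. If you only have UV, moving from a 4.6 mm to a 2.1 mm column can give up to about fivefold taller peaks for the same injected amount, although you'll need a smaller injection or weaker solvent to keep them sharp.

If you're after lysosomal acid lipase (LAL) and emulsify with phosphatidylcholine alone, try replacing a quarter of it with phosphatidylinositol, since LAL needs negatively charged lipid for full activity. The gain in RPE is uncertain, so compare both emulsions on one lysate.

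At this scale, the limit is often free retinol already in the retinyl palmitate, which better detection won't fix. Incubate a substrate-only blank, and if it's appreciable, use fresh stock or clean it over deactivated alumina. Include lysate without substrate, since RPE can carry its own retinoids, and a Lalistat 2 control if you want to attribute the activity to LAL.

Before plating a whole experiment, dilute your usual dish lysate to a fifth, a fifteenth and a thirtieth and run the small format. If the fifteenth is proportional and at least three times the blank, you're ready. Otherwise, pool two wells or use 6-well plates, which still cuts your cell use about sixfold.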